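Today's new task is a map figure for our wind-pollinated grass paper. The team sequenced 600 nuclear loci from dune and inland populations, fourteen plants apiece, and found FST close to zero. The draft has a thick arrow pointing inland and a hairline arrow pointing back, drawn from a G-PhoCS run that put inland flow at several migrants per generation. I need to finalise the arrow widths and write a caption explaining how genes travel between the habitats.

Data like these arise when pollen and seed move so freely that two stands approach a single breeding population. Their genealogies then probably fit several migration histories about equally well. A G-PhoCS chain can favour one with convincing precision while the next favours its opposite. Trouble starts at around Nm = 1, so both arrows are questionable, the hairline included.

What would earn those arrows? First, at least three independent seeds must agree after I convert each using Nm(dune to inland) = M(dune to inland) × θ(inland) / 4, and likewise in reverse. Both M and θ are mutation-scaled. Second, our settings must succeed repeatedly on simulated loci with our population sizes, divergence and sampling. I'd try one-way and symmetric migration at several Nm values between 0.01 and 10, looking for correct directions and no manufactured asymmetry.

Until then, I'll draw a plain connecting line and put each run's estimates in the supplement, unpooled. The caption will read: "Gene flow is high (Nm > 1), in keeping with near-zero FST. Its exact rate and prevailing direction are not resolved."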